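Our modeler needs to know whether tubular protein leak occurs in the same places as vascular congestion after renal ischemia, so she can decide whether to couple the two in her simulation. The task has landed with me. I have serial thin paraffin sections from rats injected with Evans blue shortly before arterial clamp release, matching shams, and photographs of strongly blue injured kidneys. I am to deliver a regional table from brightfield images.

Ordinarily one would take blue area as the measure of leak, but here that could manufacture the very association she is asking about. The visible blue in these sections is blood inside vessels, while dye on escaped protein can go unseen however dark the kidney looked. I would be correlating congestion with itself.

I need separate measurements. For leak, I will label one section with an albumin antibody and record each region's percentage of tubules with luminal or diffuse cytoplasmic signal. Intravascular staining and small reabsorption droplets stay out of the count. Quenching endogenous peroxidase matters especially here, since packed red cells develop DAB and could recreate the false association. Injured sections run without primary, and with only DAB, will tell me whether the quench worked.

For blood, I will use the next section unstained. Blue cells came in after the injection, so distended vessels full of them suggest trapping during reperfusion. Regions with undyed capillaries get flagged as possible failed reflow, with barrier status unknown.

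Then I can align the maps and fill in her table. The case for invisible leaked dye is not extensive, but the overlay will show whether my albumin-rich tubules really lack blue.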